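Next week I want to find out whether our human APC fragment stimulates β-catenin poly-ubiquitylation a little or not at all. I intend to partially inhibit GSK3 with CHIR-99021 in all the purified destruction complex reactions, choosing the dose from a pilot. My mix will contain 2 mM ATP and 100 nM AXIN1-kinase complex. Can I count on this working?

I can trust the approach, since it separates partly active truncations that look like no APC when the kinases run freely. I can't assume the dose. The roughly sixfold wild-type gain with 5 µM at 30 minutes belongs to 5 mM ATP and 150 nM complex. Both of my levels differ, and the drug competes with ATP.

So I'll run vehicle and doses on either side of 5 µM, with and without wild type, and compare poly-ubiquitylated fractions. Whichever dose separates them best while leaving the reaction running goes into every tube of the fragment comparison.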